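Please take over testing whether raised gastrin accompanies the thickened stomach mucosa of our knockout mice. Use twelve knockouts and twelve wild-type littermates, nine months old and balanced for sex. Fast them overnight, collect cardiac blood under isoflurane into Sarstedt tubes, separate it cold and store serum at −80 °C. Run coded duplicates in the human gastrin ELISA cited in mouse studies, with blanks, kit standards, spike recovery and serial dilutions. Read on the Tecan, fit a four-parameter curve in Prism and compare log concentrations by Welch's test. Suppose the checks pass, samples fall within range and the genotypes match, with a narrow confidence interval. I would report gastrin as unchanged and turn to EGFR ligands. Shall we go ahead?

A convincing null requires an assay that would have detected a rise in mouse gastrin. Degradation is an unlikely explanation for matching values, given cold separation and storage at −80 °C. Brief isoflurane exposure is shared by both groups and is unlikely to erase a large difference.

The species mismatch needs more thought. Mouse and human gastrin share their amidated C-terminus but differ towards the N-terminus, so recognition depends on the antibodies. Previous use in mice does not establish it. Kit standards and recovery of a human spike show only that the human peptide is measured. Parallel dilution argues against simple matrix interference, but a cross-reacting serum component can also dilute proportionally. If such background supplied most of the signal, both genotypes would give similar, precise, in-range values while every check passed. An antibody to the shared end may well work, but that remains unproven here.

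Fasting could hide a purely meal-related difference. However, it reduces variation from recent feeding, and the sustained elevation expected from impaired acid secretion should generally survive it. Likewise, possible blindness to gastrin precursors limits the wording of the conclusion without undermining a test of the usual, amidated hormone.

A false null from poor recognition of mouse gastrin is therefore the main risk, perhaps less likely than not, but too plausible to leave open. Go ahead with one addition: before using the study sera, test identically fasted and processed serum from a few wild-type mice given omeprazole or vehicle for about a week. Acid suppression should raise endogenous gastrin clearly. If the kit detects that rise, matching genotypes would support reporting fasting gastrin as unchanged at nine months with good confidence, and turning to EGFR ligands. If it does not, the comparison should wait for an assay that does.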